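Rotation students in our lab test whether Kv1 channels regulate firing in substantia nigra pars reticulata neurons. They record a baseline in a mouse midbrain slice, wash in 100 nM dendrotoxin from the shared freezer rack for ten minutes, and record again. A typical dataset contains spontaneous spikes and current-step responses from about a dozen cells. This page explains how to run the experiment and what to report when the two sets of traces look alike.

1. **Look up when the toxin was dissolved.** Log its age for every cell, decide exclusions in advance, and try to finish within four weeks. Aliquots may weaken despite correct preparation and freezing. The cutoff reflects a single laboratory's observation, so older stock is not necessarily inactive.

2. **Show that the batch works on your rig.** Confirm that it increases spontaneous inhibitory currents in Purkinje cells. This is the most important step and overrides the calendar. Weak toxin makes the channels look dispensable however many neurons you collect.

3. **Review any data already collected.** Graph the response against stock age, watching for a decline. Uniformly old stock can give a misleadingly flat graph. Active leftovers support past work, while inactive ones cannot reveal when potency was lost. Redo experiments that used old, unverified stock with fresh toxin.

4. **Block fast synaptic transmission in the nigral recordings.** Dendrotoxin also changes transmitter release, which could alter firing indirectly.

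5. **Record spontaneous rate at zero current, then match voltages.** Apply steady current to recover the baseline interspike voltage before comparing spikes. Depolarization inactivates sodium channels and can offset a threshold decrease.

6. **Measure threshold precisely.** Align at least 50 spikes per condition by their peaks, average them, and read the voltage where dV/dt reaches 10 V/s. Using cerebellar nuclear neurons as a guide, be ready for a fall of only 1.5 to 4 mV and a rate increase of 15 to 20 percent.

7. **Deliver one-second steps of increasing amplitude.** Take the maximum sustained rate from the last 200 ms, because it may drop even when pacemaking speeds up.

8. **Examine each neuron.** Opposite shifts in spike width or interspike voltage can average to nothing.

9. **Word the conclusion to fit the evidence.** A small somatic role requires verified toxin and confidence intervals excluding meaningful effects. If either is missing, give your measurements and aliquot ages and label the outcome inconclusive.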